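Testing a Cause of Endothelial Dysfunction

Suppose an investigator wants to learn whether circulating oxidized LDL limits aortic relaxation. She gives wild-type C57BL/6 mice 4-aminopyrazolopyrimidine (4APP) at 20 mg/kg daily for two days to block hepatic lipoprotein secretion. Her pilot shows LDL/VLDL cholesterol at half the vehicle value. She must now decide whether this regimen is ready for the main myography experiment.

Cholesterol establishes only that the drug acted. The remaining LDL keeps being oxidized, and oxidation per particle can nearly double. Relative exposure is then 0.5 × 2 = 1, essentially unchanged.

She should collect plasma into EDTA and antioxidants, then compare equal volumes using the oxidized-phospholipid antibody E06. The regimen passes only if signal per mL falls beyond assay imprecision and control variation. Otherwise, she should also restrict oxidation, for example by comparing drug with vehicle in mice lacking the oxidase Nox2. Evidence for this offset is thin and excludes vascular outcomes, making her pilot essential.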